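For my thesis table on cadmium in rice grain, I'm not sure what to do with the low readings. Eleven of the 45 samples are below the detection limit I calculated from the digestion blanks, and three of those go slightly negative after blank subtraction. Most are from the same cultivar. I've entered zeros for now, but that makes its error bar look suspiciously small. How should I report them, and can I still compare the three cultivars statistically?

Replace the zeros, and report those eleven samples as "<LOD" with the numerical limit stated. You can still compare the cultivars. Slightly negative results are normal when you subtract a blank from almost nothing, while identical zeros erase real scatter, which helps explain your small error bar. Substituting half the limit has the same weakness.

1. Express the limit in µg/kg of grain, allowing for sample mass and dilution, and state how you calculated it, usually as three standard deviations of the digestion blanks. Flag detected values below the quantification limit as estimates.

2. For each cultivar, give the sample count, number below the limit, median and range. If half or more are below it, report the median as "<LOD". Keep all measured values, including negatives, in an appendix.

3. Compare cultivars with a Kruskal-Wallis test, treating all non-detects as tied at the lowest rank, followed by Dunn's tests with Holm correction. Use tie-corrected versions, and if limits differ between batches, apply the highest throughout. Your replicates should be independent plants or plots, so average any repeat digests first.

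4. Plot individual points with a line at the detection limit and open symbols for non-detects. This shows the low cultivar more honestly than a bar.

If you need means, calculate them from the original blank-corrected readings, negatives included, and give confidence intervals with a footnote explaining this. If you need to account for blocks or sites, use censored lognormal regression, available through survreg in R, entering non-detects as left-censored at the limit. That becomes unreliable when a cultivar has hardly any detected values, in which case Fisher's exact test on detection frequency is a simple fallback.

Check that the low cultivar wasn't digested in its own batch, since one high blank could produce that cluster. If the batches were mixed, its frequent non-detects are evidence of lower grain cadmium, although you shouldn't quote a precise fold difference.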